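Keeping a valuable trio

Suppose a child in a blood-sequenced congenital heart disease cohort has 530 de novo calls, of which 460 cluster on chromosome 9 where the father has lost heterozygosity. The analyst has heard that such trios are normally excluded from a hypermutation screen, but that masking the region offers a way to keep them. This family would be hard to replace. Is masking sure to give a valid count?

No. Masking is the first thing to try when a trio must be kept, but it is not an established remedy.

The artifact itself is established. When most of a parent's blood cells lose the transmitted allele across a region, inherited variants there are called as new and survive standard filtering. This child's clustered calls are probably inherited, so the total of 530 should not be read as hypermutation.

The default is to exclude such trios, together with those of poor quality, and refit the parental-age model. Leaving them in distorts the fit and can hide a few real outliers.

Keeping the family requires evidence that the clustered calls are inherited. Look for them in another of the father's tissues, or check their population frequencies. Inherited variants should appear in that tissue or be largely known polymorphisms. On that result, mask the whole region of lost heterozygosity and recount, expecting about 70 calls. Fit the age model without this trio, and keep the family with its masked count compared against that fit, allowing for the sequence removed.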